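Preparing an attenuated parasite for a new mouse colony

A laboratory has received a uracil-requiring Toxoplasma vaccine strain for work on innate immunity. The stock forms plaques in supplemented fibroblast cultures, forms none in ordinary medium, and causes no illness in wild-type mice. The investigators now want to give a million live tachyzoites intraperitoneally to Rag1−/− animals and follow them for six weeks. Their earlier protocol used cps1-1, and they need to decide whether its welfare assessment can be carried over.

The decision depends chiefly on how much uracil each strain needs to begin dividing. Auxotrophs that look identical in a plaque assay can differ about thirtyfold in this respect. A sensitive strain may double every few days in an immunodeficient host and kill it within three weeks, without ever reverting. Compare the strains directly.

1. Filter freshly released tachyzoites of the new stock and of cps1-1. Wash each twice, since residual uracil distorts the lowest concentrations.
2. Infect fibroblasts at a multiplicity of 0.1 for one hour in uracil-free medium, then rinse.
3. Give duplicate cultures either no uracil or twofold steps from 0.25 to 512 µM.
4. After 32 hours, count the parasites in 50 randomly chosen vacuoles per culture. Perform three independent experiments.
5. Plot mean parasites per vacuole against concentration. Note the first rise above the zero control and the plateau, widening the range if needed.

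Expect cps1-1 to begin growing at a few tens of micromolar. An onset in the low micromolar range, or far below the reference, should be taken to mean slow replication in the animal. Where true arrest is essential, use the strain with the higher requirement.

There is no validated safe threshold, and host uracil is the probable rather than the proven cause of such growth. Therefore, pilot the intended dose and genotype for at least four weeks, with wild-type controls and humane endpoints. Count free parasites and infected cells through day 12, because expansion may not show until about a week has passed. Calculate net doublings as log2(recovered/inoculated). Reculture the recovered parasites with and without uracil: revertants grow in both conditions, while rescued parasites still need the supplement.

Finally, measure serum IFN-γ, IL-12 and IL-10. Some immunodeficient mice die with few parasites, apparently from inflammation, so a low count alone cannot establish safety.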